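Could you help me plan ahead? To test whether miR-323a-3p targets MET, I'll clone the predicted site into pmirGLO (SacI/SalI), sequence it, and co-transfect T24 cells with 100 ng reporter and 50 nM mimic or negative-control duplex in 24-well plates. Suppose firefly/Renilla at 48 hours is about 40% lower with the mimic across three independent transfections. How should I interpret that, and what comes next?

Let's write down what differs between our wells. Both receive the same plasmid, lipid and amount of duplex, so the RNA sequence is the variable. Because pmirGLO carries both luciferases, differences in delivery and cell number should largely cancel, even if the mimic slows growth.

What might not cancel? Firefly and Renilla have separate promoters and transcripts, so the mimic could affect one independently of our insert, through a chance binding site or altered transcription. To explain everything, it would have to lower firefly selectively by 40% or raise Renilla by about 67%. Modest shifts are plausible, but one that large is less likely than repression through the predicted site we deliberately supplied. Empty pmirGLO with each duplex will measure that background.

We should also ask how far the result carries. A 50 nM mimic can greatly exceed natural miRNA levels, and an isolated site may be more accessible than it is in the full MET 3′ UTR. That leaves the reporter result intact, but means we cannot expect the same percentage for native MET.

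We should read the 40% fall as good initial evidence that miR-323a-3p represses through the cloned site. Next, we mutate three or four seed-pairing bases and run wild-type, mutant and empty reporters, each with mimic and control. We expect repression to largely disappear with the latter two. Then we measure endogenous MET protein and mRNA at 48–72 hours, and test whether an inhibitor raises MET in cells that express the miRNA appreciably.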